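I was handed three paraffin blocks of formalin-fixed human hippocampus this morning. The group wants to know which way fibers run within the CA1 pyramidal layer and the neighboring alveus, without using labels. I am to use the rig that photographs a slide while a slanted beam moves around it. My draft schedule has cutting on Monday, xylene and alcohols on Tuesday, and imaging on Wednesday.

What supplies my contrast? Scattering needs refractive index differences, and paraffin probably enhances them. After Tuesday's xylene, I could still measure the alveus, which is white matter, but CA1's gray matter would fade into noise. Staining would bring back only some of it.

So imaging moves ahead of the solvents. I'll dry the sections without melting the wax, set exposure on them, and scan them as they are. The evidence for this is slim, so I'll confirm that CA1 directions are coherent and repeat in adjacent sections before dewaxing anything.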